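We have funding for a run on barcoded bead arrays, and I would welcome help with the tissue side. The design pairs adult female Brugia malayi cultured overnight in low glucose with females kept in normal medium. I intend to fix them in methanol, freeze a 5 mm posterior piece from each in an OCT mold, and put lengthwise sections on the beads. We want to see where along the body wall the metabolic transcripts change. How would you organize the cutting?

Re-embed every piece, from both media, onto flattened OCT on the cryostat chuck before you section it. In these methanol-fixed worms, doing so makes intact longitudinal sections easier to get and leaves the RNA integrity number about the same. The sectioning advantage comes from hands-on experience, without tallied yields, and it applies to your beads because it arises before tissue reaches any array.

Cutting straight from the mold can work, but it assumes that the worm lies parallel to the block face. A slight tilt is the likely reason complete sections can be elusive that way.

Stain the fixed worms briefly with hematoxylin so you can find them, and keep the blocks at -80 °C. The transfer details are untested, but I would start by shaving an OCT bed flat and leaving the head angle and chuck rotation alone. Trim the old OCT from the piece, lay it down, cover it and let it freeze.

Expect fewer than 20 sections per piece at 8 µm, so have the arrays ready and collect from the first complete profile.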